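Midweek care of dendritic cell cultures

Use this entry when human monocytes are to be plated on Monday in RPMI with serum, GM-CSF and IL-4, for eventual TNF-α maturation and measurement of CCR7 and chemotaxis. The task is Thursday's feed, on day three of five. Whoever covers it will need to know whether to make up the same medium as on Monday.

1. Include both GM-CSF and IL-4 at Monday's concentrations. IL-4 lowers CCR7 and migration when it remains during TNF-α maturation, but on day three the cells are still differentiating and need it.
2. Warm the medium to 37 °C to avoid chilling the cultures.
3. Withdraw half the old medium, spin it and resuspend any pellet in an equal volume of the new, because many of the cells float.
4. Return this to the wells and continue with both cytokines until day five.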